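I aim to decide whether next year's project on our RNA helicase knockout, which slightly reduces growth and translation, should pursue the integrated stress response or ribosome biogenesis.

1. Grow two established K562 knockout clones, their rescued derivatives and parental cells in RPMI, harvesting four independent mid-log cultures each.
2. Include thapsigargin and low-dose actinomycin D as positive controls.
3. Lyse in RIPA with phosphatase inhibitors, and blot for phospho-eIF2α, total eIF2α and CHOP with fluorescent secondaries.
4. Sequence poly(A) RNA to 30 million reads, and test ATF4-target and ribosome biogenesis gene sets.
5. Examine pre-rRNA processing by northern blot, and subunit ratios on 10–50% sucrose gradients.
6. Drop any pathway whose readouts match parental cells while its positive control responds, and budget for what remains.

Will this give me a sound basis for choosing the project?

Your readouts cover both pathways, so the main question is what a negative result would mean. K562 cells lack functional p53, which removes the familiar nucleolar stress response, but northerns and gradients examine ribosome production directly and do not need it. Poly(A) selection discards most pre-rRNA, which the northern also covers. Clonal quirks could mimic either pathway, although two knockouts with matched rescues should expose them.

The harder issue is that phospho-eIF2α and CHOP work best as markers of sudden, strong stress, whereas your clones have lived with a mild defect for many generations. During prolonged stress, feedback through GADD34 lowers eIF2α phosphorylation, and clonal expansion selects against cells with high CHOP. A small remaining signal could restrain translation slightly while looking parental on a blot. Thapsigargin would still give a clear response, but that shows only that you can detect a large, acute insult.

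The ATF4 gene set offers real protection, because it pools small changes across many targets. However, those targets also adapt, and many are already well expressed in proliferating K562 cells, so a weak contribution could remain hidden. The biogenesis assays are less vulnerable, since a processing step that still lacks its helicase should keep accumulating precursors. Your rule could therefore favour biogenesis simply because its evidence persists better.

I would run the plan with one addition: before dropping the stress response, test whether ISRIB restores translation and growth in the knockouts more than in the rescued lines, confirming its activity against a low thapsigargin dose. ISRIB works best against modest signalling, so it suits the state your markers could miss. Selective recovery would keep the pathway in contention, while no recovery alongside flat markers would justify dropping it as the cause of the present defect. I am only moderately sure that adaptation would conceal a response here, but the risk is large enough to check before committing a year.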